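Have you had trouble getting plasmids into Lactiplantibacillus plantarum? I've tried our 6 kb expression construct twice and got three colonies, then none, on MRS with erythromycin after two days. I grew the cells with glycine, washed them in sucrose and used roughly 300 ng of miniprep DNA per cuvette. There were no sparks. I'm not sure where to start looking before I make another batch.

Poor yields are common in L. plantarum, and my first suspect is restriction of your E. coli DNA. Many strains transform much better with plasmid from a dam/dcm-negative host. Try 1 to 2 µg, desalted into water.

Before making more cells, use any leftovers to compare both preparations with a plasmid known to work in your strain. If only that control works, check your replicon and insert toxicity. If everything fails, suspect the cells: harvest at OD600 0.4 to 0.6, keep them cold, and plate without antibiotic to check survival.

Try 2 kV, 25 µF and 400 Ω in a 2 mm cuvette. Recover for three hours in MRS with 0.5 M sucrose and 0.1 M MgCl2, select on 5 µg/mL erythromycin, and allow four days. Check those three colonies by PCR too, since one correct clone is enough.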